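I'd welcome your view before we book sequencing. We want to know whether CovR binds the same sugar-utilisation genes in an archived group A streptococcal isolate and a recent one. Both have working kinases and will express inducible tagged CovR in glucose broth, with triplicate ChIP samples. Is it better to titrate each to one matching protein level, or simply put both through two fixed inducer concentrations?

Think about what the titration would certify. A blot adds together the modified and unmodified forms of a protein, although the DNA can distinguish them. Two cultures can agree on the sum while offering the chromosome very different mixtures.

With CovR, the proportion carrying phosphate can differ by a factor of about five between isolates. Some promoter peaks shrink when it is low, while other sites show up only then. Either isolate could seem to lack a sugar gene target, and you would report rewiring over time that never happened. The picture from other groups is mixed, so find out whether this applies to yours.

I'd use the two concentrations, because even perfect protein matching won't ensure comparable targets. Try 50 and 200 ng/ml anhydrotetracycline in both isolates, and confirm that protein increases. Save cold, unboiled extract from every condition for Phos-tag measurement. Examine enrichment at each site across the genome, sorted into promoter and non-promoter classes, without reading activity into the number of peaks. If your sugar genes shift along with their class as dose and phosphorylation change, hold off calling them isolate-specific.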